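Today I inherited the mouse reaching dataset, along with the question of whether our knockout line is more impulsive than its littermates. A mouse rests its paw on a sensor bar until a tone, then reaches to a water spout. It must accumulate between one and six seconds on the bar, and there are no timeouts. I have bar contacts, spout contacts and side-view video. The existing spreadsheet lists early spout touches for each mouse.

What happens when a mouse lifts its paw, stops and puts it back? The spreadsheet records nothing, although such cancelled reaches may outnumber finished ones severalfold. The genotypes could differ there while spout touches look alike. I will recover these pre-tone lifts and returns from the bar signal and make them a primary outcome beside early touches. Each gets a per-trial rate, with long holds analyzed separately because differences may emerge only there. I cannot assume this scoring transfers to paws, so I will verify on video that I am counting reaches.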